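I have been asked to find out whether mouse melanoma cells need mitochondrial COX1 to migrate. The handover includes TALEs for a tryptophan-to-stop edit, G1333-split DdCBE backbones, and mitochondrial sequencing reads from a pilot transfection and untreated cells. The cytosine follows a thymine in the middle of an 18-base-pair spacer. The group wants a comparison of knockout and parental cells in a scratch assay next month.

These reads come from a deaminase that reassembles between two TALEs, with a strand preference influenced by which TALE holds which half. If someone assigned the halves by convenience, I could get weak editing, see normal migration, and wrongly call COX1 dispensable.

So I need the plasmid maps first. Tryptophan conversion edits the noncoding strand, which here is heavy. G1333-C belongs on the TALE recognizing the opposite, light strand, with G1333-N on the heavy-strand TALE. That rule hasn't been tested widely, so I'll sequence both orientations in sorted cells after a week.

I also can't blame slow migration on COX1 if other mitochondrial genes are mutated. I'll average cytosine-to-thymine frequency over non-target positions and divide by the untreated average. If that is well above one, I'll cut expression with a 3′ hammerhead ribozyme, T2A-linked monomers, or both, aiming for background.

Then I'll recheck the intended edit, since it may drop too. Approaching homoplasmy takes about four rounds, perhaps more with weaker expression, so I should warn the group that next month is optimistic.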